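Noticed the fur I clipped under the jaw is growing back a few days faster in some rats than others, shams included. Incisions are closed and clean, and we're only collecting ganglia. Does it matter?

No, it doesn't matter for your ganglia. Rat hair grows in waves, so regrowth depends on where that patch of skin was in its cycle when you clipped it, and a few days' difference between animals is normal. Seeing it in shams too, with clean, closed incisions, fits that explanation.

Carry on with your planned collection dates. You would only need to look closer if a rat developed redness, swelling or discharge, or began scratching the area bald.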